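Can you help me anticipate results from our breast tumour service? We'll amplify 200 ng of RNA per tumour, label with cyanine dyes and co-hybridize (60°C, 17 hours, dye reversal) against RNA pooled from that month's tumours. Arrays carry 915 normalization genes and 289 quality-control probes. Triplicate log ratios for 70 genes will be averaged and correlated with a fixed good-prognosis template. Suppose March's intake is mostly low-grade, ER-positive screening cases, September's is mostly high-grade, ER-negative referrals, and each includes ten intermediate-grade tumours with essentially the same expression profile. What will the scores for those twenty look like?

Each measurement is the tumour's expression divided by the reference pool's expression, so the score depends on both. Here the pool changes every month while the template stays fixed.

March's pool will be dominated by low-grade, ER-positive tumours, with low expression of proliferation genes. Against it, an intermediate tumour will appear relatively proliferative and will point away from the good-prognosis template. September's pool will be dominated by highly proliferative, ER-negative tumours, so the same tumour will appear relatively quiet and will point towards the template. This effect should be large, because the pools differ in the very biology the signature measures, plausibly by twofold or more for many genes. The 915 normalization genes correct overall intensity and dye effects, but cannot remove these gene-specific shifts. Dye reversal and triplicate spots will simply measure them more precisely, and the quality controls can all pass.

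Drift in amplification, labelling or array performance could also create a monthly difference. However, co-hybridization cancels much of it when sample and reference are processed alike, and the controls should reveal major failures. To rival the pool effect, the remainder would have to be large and aligned with the signature, which is unlikely.

The twenty scores should therefore form two clusters. March's ten will score low, probably with negative correlations and poor-prognosis calls, while September's ten will score high, probably with positive correlations and many or all called good prognosis. The exact values depend on the pools and threshold, but the split will reflect each month's case mix despite essentially identical tumours.

The remedy is to prepare one large, aliquoted reference pool for all runs, with the template and threshold established against it. Replacement lots should be bridged to that pool, and a constant control tumour run in each batch. Any samples already tested against monthly pools should be rerun, or corrected by hybridizing each retained pool against the fixed reference.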